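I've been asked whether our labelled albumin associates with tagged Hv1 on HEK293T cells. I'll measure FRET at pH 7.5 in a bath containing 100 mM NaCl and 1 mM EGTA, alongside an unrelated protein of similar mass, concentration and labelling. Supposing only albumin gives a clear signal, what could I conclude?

Chance encounters between dyes are the obvious worry, but those would show up with the unrelated protein too.

What makes me pause is an additive shared by every sample. If the background already does what the treatment does, a real effect shrinks by comparison. When pain-responsive mouse neurons are tagged too soon after an injection, the needle alone labels cells and weakens the contrast with saline controls. In my cells, EGTA shifts Hv1 activation by about −40 mV and leaves albumin nothing to add. To test activation, I'd need a chelator-free bath, followed by mutants and binding assays.

But that masking needs a gating readout, and mine is proximity. The channels may well be shifted as far as they will go, yet albumin still associates with them in EGTA. I'll keep the bath as planned and report an albumin-specific FRET signal as evidence of association, which is all I was asked.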